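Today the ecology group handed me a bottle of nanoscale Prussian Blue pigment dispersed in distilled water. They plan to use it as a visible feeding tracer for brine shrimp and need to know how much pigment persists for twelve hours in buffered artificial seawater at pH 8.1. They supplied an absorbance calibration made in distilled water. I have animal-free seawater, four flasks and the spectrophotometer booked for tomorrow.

My first thought was to read concentrations off their calibration, but that assumes the pigment absorbs equally in both liquids. Even at pH 7.4, Prussian Blue nanoparticles can lose about a fifth of their peak absorbance within seconds as the band moves to shorter wavelengths. That is a reversible equilibrium, probably involving deprotonation at the surface. The calibration would report it as vanished pigment.

What I need most is a starting reading in the seawater itself, so this is my plan:

1. I'll bring the seawater to tank temperature and use a pigment-free portion as the blank.
2. I'll dose one flask at a time, mix, and read within a minute. Each flask gets its own 100% value.
3. I'll hold the wavelength at the seawater peak, located beforehand with a spare dilution.
4. I'll take closely spaced readings for the first few minutes. Decomposition could be fast at pH 8.1, and if it is, I'll extrapolate those readings back to mixing and use the intercept as my reference.
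5. Through the twelve hours, I'll calculate percent remaining as 100 × A(seawater, t) / A(seawater, zero), after subtracting the blank.
6. I'll monitor pH throughout. If they request another seawater recipe or pH, it gets a fresh reference.

A distilled-water flask can run alongside, purely as a stability control.

I have no evidence for the size of the step with this pigment in seawater, so a flat 20% adjustment would be guesswork. To see how much is reversible, I'll bring a freshly mixed aliquot back to the stock's pH and correct for dilution. Getting the original spectrum back would support a harmless shift, whereas a deficit would suggest real loss. Salt may also cause clumping, so I'll watch for haze and settling.

My report will describe the result as an absorbance-based estimate of pigment surviving since it entered the seawater.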